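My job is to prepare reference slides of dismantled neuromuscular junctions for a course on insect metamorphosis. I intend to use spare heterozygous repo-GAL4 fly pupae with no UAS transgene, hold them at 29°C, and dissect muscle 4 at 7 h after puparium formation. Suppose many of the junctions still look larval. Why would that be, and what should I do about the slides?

I should expect it. At that age and temperature, repo-GAL4 by itself leaves half or more of these junctions intact, although pupae carrying only UAS-shibire-ts look close to normal. Nobody knows why. The stock might hinder dismantling or might simply develop slowly, but neither idea has been tested.

These animals therefore can't serve as my normal reference, and I'll prepare that from the background strain. If the class also blocks glia with shibire, I'll supply driver × background pupae from the outset and have the students measure the block against those.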